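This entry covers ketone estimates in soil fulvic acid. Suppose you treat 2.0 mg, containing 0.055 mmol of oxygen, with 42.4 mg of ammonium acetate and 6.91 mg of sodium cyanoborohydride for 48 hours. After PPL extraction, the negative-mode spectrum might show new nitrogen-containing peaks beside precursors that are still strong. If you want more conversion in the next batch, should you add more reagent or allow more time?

1. Hold the dose for now, since it already supplies 10 and 2 equivalents per sample oxygen. In river reference material, five times as much can roughly halve the nitrogen-containing signal, for unknown reasons. Soil material needs its own check.
2. Don't treat surviving precursors as proof of an underdose. They may include ketone-free isomers as well as unreacted ketones.
3. Run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents, to see which way the signal moves. Include a 10/2 pair topped up to 50/10 just before workup, to reveal losses that arise after the reaction.
4. Acidify in a fume hood, because hydrogen cyanide can be released. Record the pH before extraction, and compare signal and extracted nitrogen per carbon, since the spectrum alone also depends on ionization.
5. If 50/10 equals or exceeds 10/2, use the lowest dose giving the maximum. More reagent is right for a true underdose.
6. If 50/10 and the topped-up pair both fall, try desalting or correcting the pH, then retest, as neither is a proven fix.
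7. If only 50/10 falls, choose time. Keep 10/2 and react for up to 168 hours, accepting lower carbon recovery.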